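Replacing a cysteine is meant to show whether an enzyme needs it to hold an iron-sulfur cluster. Yet a variant lacking one of three attachment points can keep over half its activity, probably because chemical rebuilding refills the weakened site. A real attachment point then looks dispensable.

Diluting away radioactive amino acids is meant to end protein labelling in trypanosomes, so that transport can be timed. In some lines, possibly because of an internal reserve, labelling continues and disguises the early loss of labelled protein. Both methods mistake a reduction for a zero.

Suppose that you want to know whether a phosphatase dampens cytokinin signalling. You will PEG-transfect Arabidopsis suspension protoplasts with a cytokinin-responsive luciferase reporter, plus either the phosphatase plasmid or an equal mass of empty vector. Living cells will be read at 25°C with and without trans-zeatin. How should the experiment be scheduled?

Start by finding the condition presumed inactive, since leftover activity there narrows the contrast being measured.

| Case | Presumed inactive | What persists |
|---|---|---|
| Enzyme | Single variant | Catalysis |
| Trypanosome | Labelling after dilution | Incorporation |
| Protoplast | Reporter without hormone | Luciferase synthesis |

The mechanisms differ. Here, stored luciferase probably drowns out newly induced enzyme. The empty-vector control would then show so little induction that dampening by the phosphatase could go unseen.

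The right timing has to be learned from the cells. An overnight rest lifts the background enough to hide most of the response, even though native target genes are still induced. Work within one day, adding 200 µM D-luciferin at six hours after transfection and 1 µM trans-zeatin or mock at seven. Read every five minutes from luciferin addition, and report both the ratio and the difference of the treated and mock areas after treatment.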